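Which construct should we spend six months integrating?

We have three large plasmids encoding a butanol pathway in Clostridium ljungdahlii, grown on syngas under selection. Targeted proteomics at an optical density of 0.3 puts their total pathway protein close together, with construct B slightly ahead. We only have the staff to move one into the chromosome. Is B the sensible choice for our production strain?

I would not commit on those samples. Strains that look alike during early growth can separate by stationary phase, and expression from a plasmid can decline even under selection. B's small lead says little about how much enzyme remains while butanol is still accumulating.

Follow density, pH and butanol to find where each strain levels off. Then collect triplicates at the start of that plateau, before density drops, with gas still available and with matching antibiotic and pH regimes. Quantify the enzymes against peptide standards in nanograms per microgram of soluble protein, and total them for each operon as well as the pathway. If you can also sample those cultures early, divide late abundance by early abundance. A ratio well below one flags fading expression.

Favor the construct with strong late expression across its operons, unless final titers favor another. The evidence connecting late abundance to production is thin and correlative, and a pathway may behave differently in the chromosome. Repeat the comparison after integration before calling it your production strain.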